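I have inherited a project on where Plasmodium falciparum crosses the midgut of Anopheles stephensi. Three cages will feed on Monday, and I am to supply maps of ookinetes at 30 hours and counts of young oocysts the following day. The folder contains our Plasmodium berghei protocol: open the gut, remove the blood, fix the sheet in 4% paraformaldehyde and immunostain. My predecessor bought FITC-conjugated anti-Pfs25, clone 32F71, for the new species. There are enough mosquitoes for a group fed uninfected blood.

The antibody swap worries me. This clone apparently misses paraformaldehyde-fixed ookinetes, perhaps because its epitope depends on folding, though that is unproven. I could map nothing in heavily infected guts, and my uninfected group would be just as dark, telling me nothing about sensitivity.

Before committing the cages, I will divide bloodmeal ookinetes from a known infection and stain them unfixed and after our fixation, alongside uninfected material.

The maps will come from blood-filled guts taken at 30 hours, cut into complete, oriented 2 µm series and stained with Giemsa. That means roughly 300–400 sections each, read at 400–1000×. I must follow each parasite through neighbouring sections so that I count it once, and record its compartment.

Oocysts can wait until 58 hours. I will stain whole, unfixed guts in PBS without detergent, titrating the conjugate and trying 30 minutes at room temperature first. Then I will wash, orient and image promptly in containment.

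Some females stay alive until day 10. Plentiful oocysts after blank early slides would mean my detection failed.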